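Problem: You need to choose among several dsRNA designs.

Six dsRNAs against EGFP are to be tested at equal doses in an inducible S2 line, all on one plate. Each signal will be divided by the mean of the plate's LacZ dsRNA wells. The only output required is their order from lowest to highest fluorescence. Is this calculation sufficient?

Yes. A control dsRNA can reduce reporter expression in fly cells, which misleads you when a match to that control is taken to mean that expression is unaffected. Here you only want an order, and all six designs share one plate and one denominator. Even a low LacZ value would scale every result by the same factor and leave each design in the same position. No additional controls are needed for this purpose. Divide by the LacZ mean, sort the values and choose the design with the lowest signal.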